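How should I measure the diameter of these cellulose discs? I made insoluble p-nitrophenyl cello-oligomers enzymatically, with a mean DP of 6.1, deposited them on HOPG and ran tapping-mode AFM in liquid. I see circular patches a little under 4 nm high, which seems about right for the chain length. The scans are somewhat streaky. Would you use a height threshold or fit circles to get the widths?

The telling detail is that your round, streaky patches are on HOPG. This material looks soft and circular there and the tip follows it badly, while on mica it shows up as rigid sheets. The height is nearly the same on either surface, so it cannot vouch for the diameter, and neither fitting method will rescue these scans.

Start again on about 1 cm² of freshly cleaved, untreated mica. Apply 60 µL of a 4 mg/mL suspension in water and leave it to dry for 16 hours at room temperature. Rinse with deionised water, blow off droplets gently with carbon dioxide, and paint a nail polish border. Once that sets, add 220 µL of 50 mM sodium acetate, pH 5.0. Tap lightly with a soft, sharp probe and take several profiles across each lone sheet.

The evidence for this is limited, but you can check it by imaging the same tube on both surfaces. State the support and drying step with your widths, since either may influence the particles.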